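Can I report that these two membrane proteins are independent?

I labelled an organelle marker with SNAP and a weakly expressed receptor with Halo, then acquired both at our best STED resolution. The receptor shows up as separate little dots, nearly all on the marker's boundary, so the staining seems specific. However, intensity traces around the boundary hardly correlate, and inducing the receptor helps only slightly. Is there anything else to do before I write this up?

A claim of independence could mistake missing signal for missing association. Dye reaches only a portion of the tags, and STED collects few molecules and photons from each resolved spot. A rare receptor can thus be visibly on the membrane while its trace is mostly accidental, even after induction.

The loss follows observed r ≈ true r × √(q1 × q2), where the q values are the fractions of trace variance that reflect real structure. With hypothetical fractions of 0.9 and 0.1, a true 0.7 would read as about 0.2.

The main fix is to change the labels and imaging modes. Give the marker Halo, which ordinarily labels more completely than SNAP, and use STED with a permeable dye such as silicon rhodamine. Give the receptor GFP and use confocal mode. Collect GFP ahead of STED or interleave them, then make sure the images register.

Try this first in uninduced cells. The argument for GFP is based on signal quality and no bias has been quantified, so inspect it against your existing Halo receptor strain, which also confirms localisation. Return to dual STED correlation only if both traces prove sufficiently labelled and repeatable. A second frame tests photon noise, but the same unlabelled molecules are absent from both.

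Next, follow each boundary in the STED image, extract both intensities, and find Pearson's r. Present the spread of values together with receptor brightness, using circularly shifted traces as the chance comparison. Also compare mean receptor signal on free membrane with that where organelles touch, since r hides relocation and merged membranes can boost it. Match growth time and organelle size throughout.

Describe the outcome as co-distribution at confocal resolution. If r stays near zero in faint organelles, or ones under roughly 250 nm, you still have not shown independence.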